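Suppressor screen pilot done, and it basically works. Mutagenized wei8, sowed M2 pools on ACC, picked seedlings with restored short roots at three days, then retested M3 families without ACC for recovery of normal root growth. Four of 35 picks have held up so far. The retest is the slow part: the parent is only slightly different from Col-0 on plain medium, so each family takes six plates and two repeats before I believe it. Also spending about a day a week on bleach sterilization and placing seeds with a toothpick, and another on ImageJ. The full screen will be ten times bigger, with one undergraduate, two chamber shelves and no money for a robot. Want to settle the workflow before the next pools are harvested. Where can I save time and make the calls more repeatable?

Change the retest conditions so wei8 and Col-0 differ clearly. On plain medium, vertical plates given three days of darkness and then four of continuous light can make wei8 roots wander and their meristems degenerate, so recovery is easier to score. The strength may vary between labs, so first try your controls and four confirmed families. If the controls separate well, revisit your 31 other picks. Otherwise, rely on the ACC comparison below.

Sow about 20 M3 seeds per family on your screening ACC dose and 20 without, with wei8 and Col-0 on every plate. Stratify for three days, give a few hours of light, then grow vertically for three days in darkness and scan. Keep families that are short on ACC but reasonably long without it, which removes sick and constitutive ethylene-response lines. Then give the plain plates four days of continuous light, still vertical, and score root length and depth divided by length (one means straight down). Fix cutoffs using your controls and confirmed families. Repeat only the passes, check their meristems with propidium iodide, and genotype them for wei8 to exclude wild-type contamination.

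Sterilize racks of open tubes with chlorine gas in a sealed container in the fume hood, using 100 mL bleach plus 3 mL concentrated HCl for about three hours. Check germination on one batch first. Spread M2 seed in 0.1% agarose, and pipette retest rows over a printed template.

Pick M2s by eye, scan retest plates under coded names, and measure only plausible families, using SmartRoot or an ImageJ macro for scaling and export. Both of you should score one shared set initially.

Harvest small, separate M1 pools, since hits from different pools are independent, while those within one may be siblings.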